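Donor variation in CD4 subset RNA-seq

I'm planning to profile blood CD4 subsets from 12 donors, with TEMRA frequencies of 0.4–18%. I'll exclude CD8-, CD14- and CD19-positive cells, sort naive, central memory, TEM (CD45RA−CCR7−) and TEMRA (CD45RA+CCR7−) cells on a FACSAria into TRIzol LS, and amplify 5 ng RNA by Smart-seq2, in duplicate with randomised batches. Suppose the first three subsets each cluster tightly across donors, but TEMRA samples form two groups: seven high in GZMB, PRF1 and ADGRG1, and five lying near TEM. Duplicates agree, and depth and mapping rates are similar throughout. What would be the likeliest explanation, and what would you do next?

The likeliest explanation is real donor variation in what the TEMRA gate contains. Seven donors probably have expanded cytotoxic CD4 clones, while the other five have mostly non-cytotoxic, TEM-like cells that express CD45RA.

GZMB, PRF1 and ADGRG1 (GPR56) form a coherent cytotoxic programme, associated with repeated exposure to antigens such as those of cytomegalovirus. Agreement between duplicates, randomised batches and tight clustering of the other subsets all argue against a library artefact.

Since only CD45RA separates the two gates, could TEM carry-over explain the five? Even a half-and-half mixture would only roughly halve the cytotoxic transcripts. Erasing the signature would require TEM cells to make up most of the sample, far beyond ordinary sorting error, so this is an unlikely cause.

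Next, I would plot the cytotoxic signature against TEMRA frequency, expecting the seven to have the larger populations. I would then stain each donor's cells for GPR56, granzyme B and perforin, and obtain CMV serology. Sorting GPR56-positive and GPR56-negative TEMRA cells for RNA and TCR sequencing would test whether differing proportions of expanded clones explain the split.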